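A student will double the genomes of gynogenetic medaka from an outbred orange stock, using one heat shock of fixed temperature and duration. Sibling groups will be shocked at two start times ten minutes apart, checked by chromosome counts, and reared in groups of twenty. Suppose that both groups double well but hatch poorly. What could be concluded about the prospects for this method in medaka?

Model answer: Only that these two treatments double the genome and give few hatchlings. They sample a fast-changing cell at widely spaced moments. Success at both says nothing about harm in between, and a brief tolerant stage could go unseen. Blaming heat in general, or exposed recessive alleles, might therefore discard a workable method.

In zebrafish, health depends on the stage heated and cannot be read from doubling. Tolerance peaks for about two minutes between pronuclear fusion and prophase, around 18 minutes at 28 °C, between the established 13 and 22. The cause is unknown, so a medaka equivalent is only a suspicion. The student should stain timed, unshocked eggs for DNA and tubulin to locate the end of fusion, then shock siblings at two-minute steps around it, including both original times, and compare normal hatchlings per treated egg.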